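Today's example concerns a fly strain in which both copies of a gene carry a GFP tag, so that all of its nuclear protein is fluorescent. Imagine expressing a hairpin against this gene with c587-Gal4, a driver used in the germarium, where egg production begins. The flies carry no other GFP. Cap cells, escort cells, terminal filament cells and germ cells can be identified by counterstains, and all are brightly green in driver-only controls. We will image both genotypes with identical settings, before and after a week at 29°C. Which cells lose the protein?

The usual approach is to read the answer from the green channel, and that fails when green only reports where the driver is active. In the Drosophila germarium, c587-driven GFP marks escort cells and early follicle progenitors, yet c587-driven RNA interference against piwi or Yb also depletes the target protein in cap cells. Someone following that reporter would leave an affected cell type off the list.

Now ask what is glowing in our flies. The GFP is part of the target protein, both gene copies are tagged, and there is no separate reporter. We are looking at the very molecule we hope to remove. If the hairpin depletes it in some unexpected cell, that cell gets dimmer, and we see it.

So take the images as planned. Use the counterstains to outline the nuclei, subtract background, and compare each cell type with the same type in controls at the same time point. List the types whose fluorescence falls, and report those as the cells that lose the protein.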